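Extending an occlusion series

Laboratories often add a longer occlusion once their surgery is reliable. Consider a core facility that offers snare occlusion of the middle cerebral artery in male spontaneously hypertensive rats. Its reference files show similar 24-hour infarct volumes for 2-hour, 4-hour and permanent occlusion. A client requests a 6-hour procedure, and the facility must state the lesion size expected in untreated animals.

Multiply the facility's permanent volume by about 1.5. Quoting the plateau value treats permanent occlusion as a maximum, yet late reflow can add injury even when earlier reflow made no difference. Indirect measurement to correct for edema should not be expected to remove the excess.

This estimate has limited support, applies only at 24 hours, and is not borne out in every laboratory. Check it by running permanent and 6-hour groups together, confirming reflow visually and timing both endpoints from occlusion onset. Any treatment needs vehicle controls also reopened at 6 hours.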